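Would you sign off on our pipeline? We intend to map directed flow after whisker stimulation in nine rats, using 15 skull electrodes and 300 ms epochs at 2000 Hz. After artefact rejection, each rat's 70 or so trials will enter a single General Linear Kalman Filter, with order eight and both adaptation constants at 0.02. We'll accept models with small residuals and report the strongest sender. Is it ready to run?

You are judging a highly flexible model by how closely it follows the data. A model with enough rapidly changing parameters can pass that test while assigning influence to the wrong inputs, because it accommodates noise as readily as signal.

Eight lags across 15 channels give you 1,800 such parameters, and pooling trials in one filter speeds their movement. Expect spurious outflow to narrow or erase the true sender's margin. Your reported winner could be arbitrary, yet still pass your acceptance rule.

Make two changes first. Since joint fitting overfits at this rate with these constants, give every epoch its own run of the filter and average the resulting squared partial directed coherence. You can keep your rate, order and constants, but allow for later peaks. Merely trimming the joint model's order won't fix it.

Then replace the residual criterion with a test of the network. At the peak of contralateral barrel cortex outflow, subtract the next strongest site's outflow and bootstrap across the nine rats. Require a 95% interval above zero, and separately check that the latency is physiologically plausible.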